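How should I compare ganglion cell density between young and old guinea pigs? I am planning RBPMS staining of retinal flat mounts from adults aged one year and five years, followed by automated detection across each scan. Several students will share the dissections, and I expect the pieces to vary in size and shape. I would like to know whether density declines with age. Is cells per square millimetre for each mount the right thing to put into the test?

Best answer: Most people divide the count by the mount's area and consider size dealt with, but that fails when density varies across the tissue and different parts are missing. In rat flat mounts, leaving out the thinly populated periphery pushes the mean up although the cells are unchanged. Guinea pigs also have a density gradient, so I would start with the rat approach, though its benefit in your species hasn't been demonstrated.

Mark superior during dissection and overlay the maps on the optic disc in the same orientation. Close the relief cuts by assigning pixels to 1 µm rings about the disc, ordering them by angle from superior and deleting the empty ones. Then calculate each animal's mean over just the area that every mount retains.

Check area against age, and inspect the ora serrata blind. If the smaller mounts are complete, suspect eye size or shrinkage and use total counts or regions scaled to disc-to-ora distance. If they differ in how much rim remains, test the shared-area densities and list the whole-mount densities with them.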